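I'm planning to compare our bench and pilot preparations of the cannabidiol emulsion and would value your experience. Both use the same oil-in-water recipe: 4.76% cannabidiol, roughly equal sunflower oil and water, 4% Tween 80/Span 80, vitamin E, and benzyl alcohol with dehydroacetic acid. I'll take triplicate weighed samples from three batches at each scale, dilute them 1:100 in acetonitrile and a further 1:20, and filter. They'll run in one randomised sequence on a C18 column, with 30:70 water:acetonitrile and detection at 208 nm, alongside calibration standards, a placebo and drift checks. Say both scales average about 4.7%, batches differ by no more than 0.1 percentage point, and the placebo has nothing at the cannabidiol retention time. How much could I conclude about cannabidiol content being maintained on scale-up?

Extraction deserves the closest look, because sunflower oil dissolves poorly in acetonitrile and leftover droplets could hold back cannabidiol. One gram of emulsion in 100 mL brings about 48 mg of cannabidiol and roughly 0.5 mL of oil, so solvent exceeds oil about 200-fold. Cannabidiol is readily soluble in acetonitrile and nowhere near saturation. If it partitioned equally between the phases, about 0.5% would remain in the oil, or 0.02 percentage point of your result. Losing even 0.1 point would require roughly a fourfold preference for oil, which is unlikely and would affect both scales alike. Diffusion out of micron-sized droplets takes seconds or less, so ordinary thorough mixing should erase any effect of differing droplet size. Finding 4.7% against a nominal 4.76%, about 99%, fits that picture.

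Detection at 208 nm is the other consideration, since it is unselective and cannabidiol absorbs strongly there. Your 2,000-fold dilution gives about 24 μg/mL, which with a typical 10 μL injection should produce a peak of roughly a few tenths of an absorbance unit, comfortably below saturation. Benzyl alcohol and dehydroacetic acid should elute much earlier, while vitamin E and triglycerides are retained much longer. At most a few micrograms of oil reach the column per injection. The clean placebo argues against coelution, and your drift checks and randomised order cover gradual buildup.

You could conclude that cannabidiol content was maintained on scale-up, at about 99% of target at both scales, with batch differences no greater than about 2% relative. Report the pilot-minus-bench difference and its confidence interval against your content specification, using the three batches per scale. That conclusion covers content at the time of sampling, with droplet size and shelf stability being separate questions.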